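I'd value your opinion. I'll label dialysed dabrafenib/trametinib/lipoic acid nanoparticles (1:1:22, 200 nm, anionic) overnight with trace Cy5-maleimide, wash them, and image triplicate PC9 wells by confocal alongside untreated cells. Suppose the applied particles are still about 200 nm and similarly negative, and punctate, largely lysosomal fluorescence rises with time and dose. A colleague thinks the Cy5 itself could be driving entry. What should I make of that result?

Untreated cells control for autofluorescence, but cannot reveal whether labelled particles behave like unlabelled ones. Cy5 can be lipophilic and cationic, so heavy labelling could promote membrane binding. To drive entry here, however, a trace amount would have to dominate a surface made overwhelmingly of other material. The unchanged size and charge argue against aggregation or substantial surface alteration, and cultured carcinoma cells readily endocytose anionic particles of this size without help from a dye.

A second possibility is that the signal comes from unattached dye, since maleimide needs free thiols and only ring-opened lipoic acid supplies them. Trace labelling needs few thiols, though, and washing removes most free dye. Escaped lipophilic Cy5 would tend to stain mitochondria and other membranes, while a sulfonated form enters cells poorly. Neither readily explains a predominantly lysosomal signal from washed particles. Applying the final wash to cells would check for carryover.

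The likeliest reading is genuine time- and dose-dependent endocytosis of the nanoparticles, followed by trafficking to lysosomes. Cy5 might modestly alter the rate, but is unlikely to be driving entry. The images support particle uptake, although they do not by themselves show release of either drug into the cytosol.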